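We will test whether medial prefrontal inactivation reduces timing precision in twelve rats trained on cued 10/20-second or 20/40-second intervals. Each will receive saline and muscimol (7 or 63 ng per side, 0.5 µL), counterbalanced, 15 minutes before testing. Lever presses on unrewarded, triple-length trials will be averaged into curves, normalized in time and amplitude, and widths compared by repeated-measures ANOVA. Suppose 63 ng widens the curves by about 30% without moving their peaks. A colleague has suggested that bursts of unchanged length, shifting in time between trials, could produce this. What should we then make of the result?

On a single unrewarded trial, a trained rat typically presses slowly, switches to a fast burst as the expected reward time approaches, and stops after it has passed. The smooth peak curve emerges when many such bursts are averaged. Its position reflects where the bursts are centred on average, which is timing accuracy. Its width reflects both how long they last and how much their placement varies from trial to trial.

Our colleague is therefore right that bursts of unchanged length could give a wider curve. The question is whether that would alter our conclusion, and it would not. A rat that centres its pressing early on one trial and late on the next, while remaining correct on average, is timing less precisely. Trial-to-trial scatter is part of what we set out to measure. The distinction would matter if we claimed that rats press for longer within each trial, but our hypothesis does not require that.

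The other features of the design support this reading. Each rat is its own control, with dose order counterbalanced. Amplitude normalization prevents a simple proportional fall in pressing from changing the width, and time normalization puts the different intervals on a common scale.

If the roughly 30% widening is supported by the repeated-measures analysis, we will conclude that medial prefrontal inactivation with 63 ng muscimol reduces timing precision without detectably shifting the average timed interval. We will report width and peak time for each dose and interval, with confidence intervals for the differences from saline, and describe the effect as a broader distribution of responding over time. Fitting start and stop times to individual trials could then show whether that comes from longer bursts, more variable placement or both. This would refine the description, and the finding of reduced precision would stand in each case.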